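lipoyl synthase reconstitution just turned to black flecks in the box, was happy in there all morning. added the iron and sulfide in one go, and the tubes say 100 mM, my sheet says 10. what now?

If you used volumes calculated for 10 mM, you added ten times too much, and the flecks are almost certainly iron sulfide. Adding everything at once made it worse, but some protein may be recoverable.

Keep it anaerobic and spin now, at about 15,000 g for 10 minutes. Desalt the supernatant into degassed buffer with fresh DTT, avoiding EDTA, which can strip the clusters. Check protein by Bradford, since colloidal iron sulfide inflates A280.

If most is still soluble, look for a clear brown solution with a shoulder near 400 nm. A raised baseline at 700 to 800 nm suggests remaining colloid or aggregates, so run gel filtration. Check activity before using it, and keep this batch for pilot work. If the protein is mostly in the pellet, start again.

For the repeat, confirm the stock concentrations and make 10 mM working solutions, with fresh sulfide. Treat 50 to 100 µM protein with 5 mM DTT for 30 minutes. Add iron in small portions over 10 to 15 minutes, then sulfide just as slowly, and leave it cold for two to four hours before desalting. Use 8 to 10 equivalents of each for apoprotein, which needs two [4Fe–4S] clusters, and less if yours is already brown.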